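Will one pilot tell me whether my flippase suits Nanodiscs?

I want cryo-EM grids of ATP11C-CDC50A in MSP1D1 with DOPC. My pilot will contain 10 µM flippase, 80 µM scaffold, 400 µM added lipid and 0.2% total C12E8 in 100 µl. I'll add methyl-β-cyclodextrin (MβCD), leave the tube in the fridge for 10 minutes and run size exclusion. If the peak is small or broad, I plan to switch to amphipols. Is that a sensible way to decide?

A poor peak from that pilot could make you reject Nanodiscs when the assembly temperature was at fault. MβCD removal of C12E8 gives fewer, less uniform empty DOPC discs in the cold, although the lipid remains fluid. Whether loaded discs suffer too is unsettled, so compare temperatures before deciding.

Set up three 100 µl aliquots and equilibrate them for 5 minutes at 4, 20 and 30 °C. Your detergent is 18.6 × 0.2, or 3.7 mM, so add 3.7 µl of 100 mM MβCD to each. Mix immediately and incubate for 10 minutes. Spin at 100,000 × g for 20 minutes and run detergent-free size exclusion, both at 4 °C. Compare the 280 nm peaks, then resolubilise the discs and compare activity with the starting flippase. ATP11C-CDC50A keeps its activity through this procedure at 30 °C.

If every tube looks poor, revisit the detergent, scaffold and lipid amounts. Choose the coolest adequate condition if it matches the warm one or preserves more activity. Otherwise, or if you can spare only one aliquot, assemble your grid sample at 30 °C.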